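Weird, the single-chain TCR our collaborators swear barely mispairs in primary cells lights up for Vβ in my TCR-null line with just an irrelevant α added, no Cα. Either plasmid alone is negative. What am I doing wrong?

Probably nothing. If this is the usual Vα-linker-Vβ-Cβ format, nearly any lone α can supply the missing Cα, recruit CD3 and bring it to the surface. Your negative single-plasmid controls fit that.

Your collaborators could still be right. Your test overstates mispairing because the α has no other partner, whereas in primary cells it has its own β, and any coexpressed Cα competes for the single chain. Their readout may also miss low-level mispairing, so ask how they measured it.

Before rejecting it, compare the single chain alone, with Cα, with α, with α plus a full-length β from another Vβ family, and with all three. Try two or three human α chains, since they compete differently and mouse ones exaggerate pairing with mouse Cβ. Keep DNA amounts constant, gate on a transfection marker, and stain for your Vβ and multimer in separate tubes. Vβ remaining with α plus β is mispairing that survives competition. There is no established cutoff, so compare it with the alone and Cα controls across replicates. With all three, look for preserved multimer binding. Vβ can't identify mispairing once Cα is present, nor CD3 once β is.

Retained binding doesn't exclude mispairing. To test for Vα replacement, which could create new specificities, make a CDR3α point mutant that reaches the surface with Cα but loses multimer binding. Binding restored by the intact parental α shows replacement.

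If the signal disappears with competition, both observations stand, but confirm with the mutant and parental α in primary cells, where some mispairing can remain. If it persists, try a disulfide between Vα and the linker's C-terminal end, which can curb replacement but not Cα borrowing, or knock out TRAC in primary cells, making sure your guide spares the introduced Cα.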